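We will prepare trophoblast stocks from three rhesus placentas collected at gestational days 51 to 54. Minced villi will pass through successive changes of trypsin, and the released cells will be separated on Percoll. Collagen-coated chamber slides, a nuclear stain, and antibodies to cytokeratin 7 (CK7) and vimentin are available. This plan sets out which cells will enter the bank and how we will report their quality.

**Rationale.** We will run eight digests and treat rounds 4–8 as the candidate stock. Stopping at three to avoid stroma could leave most of the useful trophoblasts in the tissue. Early digests tend to give debris and a few poorly attaching cells, whereas late digests can give far more cells at over 90% purity after separation and plating.

**Preparation.**

1. Wash the minced villi. At 37 °C, digest for 10 minutes in 0.1% trypsin and then for 10 minutes in 0.2%, both without agitation.
2. Run rounds 3–8 in 0.2% trypsin for 30 minutes each with agitation. After every round, let the tissue settle, collect the supernatant and add serum to 10%.
3. Pellet the cells and make separate pools of rounds 1–3 and 4–8. Filter each through gauze and nylon mesh.
4. Spin each on a 30%/65% Percoll step gradient for 20 minutes. Wash and count the interface cells.
5. Plate samples on collagen and freeze the remainder in 10% DMSO, keeping the early pool out of the working stock.

**Primary outcome.** At 24 hours, we will stain both pools for CK7, vimentin and nuclei together and count 100–200 cells per field.

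Purity (%) = 100 × (CK7-positive cells − double-positive cells) / total nuclei.

The target is at least 90%. The subtraction matters because unidentified double-positive cells can make up about half of an early pool, and CK7 alone would count them as trophoblasts.

**Cutoff and limits.** The schedule rests on one laboratory's experience, and the best boundary is unknown. For our first placenta, and with any new trypsin lot or schedule, we will assess all eight rounds individually for purity, yield, attachment and recovery after thawing. We will log cumulative digestion, since stronger opening rounds may advance the expected window of minutes 50–200. Collection will end where yield falls or vimentin-only cells rise.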